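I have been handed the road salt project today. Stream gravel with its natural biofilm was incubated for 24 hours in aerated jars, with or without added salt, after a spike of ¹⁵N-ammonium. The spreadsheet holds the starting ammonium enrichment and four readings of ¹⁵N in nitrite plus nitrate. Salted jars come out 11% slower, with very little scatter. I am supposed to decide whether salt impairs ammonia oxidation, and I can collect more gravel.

What am I dividing by? Every rate uses the starting enrichment, yet biofilms keep releasing unlabeled ammonium. If salt increases that release, I could get this 11% with oxidation unchanged. Low scatter cannot reassure me, since all salted jars would be wrong together, and the curves would barely bend. For now, I can only call these apparent rates.

I need a rerun with two sets of jars at each salinity, one given ¹⁵NH₄⁺ plus ordinary nitrite and the other ¹⁵NO₂⁻ plus ordinary ammonium, in matching amounts. At four times, including zero, I will measure the concentration and labeling of nitrite and nitrate, clearing nitrite with sulfamic acid before nitrate analysis.

Taking f as nitrite's mean ¹⁵N fraction over an interval, the second set gives me:

Nitrite oxidation = Δ[¹⁵NO₃⁻]/(f × Δt).

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

Biofilms may consume nitrite in other ways, so I must confirm that its lost label reaches nitrate. I will also try to follow ammonium enrichment in the first set and divide by its time average. I will blame salt only if the drop outlasts a valid check.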